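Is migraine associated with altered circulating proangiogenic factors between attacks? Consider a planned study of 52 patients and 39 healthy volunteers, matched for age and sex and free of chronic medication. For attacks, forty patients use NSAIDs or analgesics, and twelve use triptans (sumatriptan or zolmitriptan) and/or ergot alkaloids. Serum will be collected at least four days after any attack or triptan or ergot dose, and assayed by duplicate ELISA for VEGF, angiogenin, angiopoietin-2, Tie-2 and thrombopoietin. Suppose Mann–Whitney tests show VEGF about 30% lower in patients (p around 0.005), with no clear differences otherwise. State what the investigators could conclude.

An endothelial cell in a patient taking a triptan or ergot experiences vessel constriction and altered flow, which could change what it releases. The question is whether it is still responding at sampling. Sumatriptan and zolmitriptan have half-lives of roughly two to three hours, so four days allows thirty or more half-lives. Ergot effects can last a day or two, but should also have largely faded, and circulating VEGF turns over within minutes to hours. Moreover, only twelve of the 52 patients take these drugs. In terms of a rough average, even abolishing their VEGF would lower the group by only 23%. Lingering drug action is therefore an implausible explanation for a 30% deficit.

A platelet also matters, because it carries much of the VEGF eventually measured in serum. It circulates for about seven to ten days, then activates and empties its granules as the blood clots in the tube. Most NSAIDs taken for the last attack will have released its cyclooxygenase well before then. Aspirin leaves a lasting block, but roughly 40% or more of the platelets are new after four days, and thrombin drives granule release largely independently of that pathway. A large residual effect is unlikely. Clotting time affects the yield, but with the same handling in both groups it should not create a difference. The platelet contribution simply means that the result describes serum VEGF, and need not reflect free VEGF in the circulation.

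The investigators could conclude that migraine is associated with about 30% lower serum VEGF between attacks in this sample, compared with matched healthy volunteers. The result survives correction for five analytes, with an adjusted p of about 0.025. No clear differences were detected in angiogenin, angiopoietin-2, Tie-2 or thrombopoietin, although modest ones remain possible. The association does not establish whether lower VEGF is a cause or a consequence of migraine.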